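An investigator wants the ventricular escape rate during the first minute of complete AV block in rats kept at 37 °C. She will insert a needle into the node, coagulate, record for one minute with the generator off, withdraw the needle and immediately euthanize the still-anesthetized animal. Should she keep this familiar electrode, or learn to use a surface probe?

Electrical interference will not obscure the tracing, since the generator is off during recording.

An electrode buried in its own burn can, however, bind to tissue and lacerate it on exit. In recovery surgery the bleeding can be fatal, which favors a polished 0.8 mm tip laid between the fat pad and aorta. Findings differ among laboratories, and anyone needing survivors should check their own.

Here the needle may well stick and tear, but only after the measurement is complete, in an animal that will never wake. A later injury cannot change an earlier ECG. She should keep the needle, and read the escape rate as usual.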